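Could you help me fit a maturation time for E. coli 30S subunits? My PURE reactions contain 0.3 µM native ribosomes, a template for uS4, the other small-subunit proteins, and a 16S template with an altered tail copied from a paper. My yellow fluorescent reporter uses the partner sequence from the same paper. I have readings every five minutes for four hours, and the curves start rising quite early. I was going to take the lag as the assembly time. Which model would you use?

Before fitting anything, establish whose translation you are timing. Native ribosomes reading your reporter would shorten the apparent lag. Experience with published orthogonal sites is mixed: leak may be invisible or approach 10% of ordinary expression, so it needs checking in your mixture.

First, give native and engineered subunits, separately, your reporter and a normal Shine–Dalgarno (SD) version. Include a 16S-free blank. Call native output from yours A, native output from the normal version B, and engineered output from yours C. You want low leak, A/B, and high discrimination, C/A.

If it leaks, consider replacing the reporter's site with the complement of the standard strong SD, and complementing the native anti-SD to match. Check antiparallel pairing and spacing, include purified bS1, and remeasure. Background, about 2%, may be achievable. Leave uS4 its normal SD, since new subunits are allowed to read that too.

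Next, lower native 30S to 0.03 µM, keeping 50S at 0.3 µM. When the reaction without 16S template stays at background, collect fresh curves and fit the lag, allowing for component synthesis and fluorophore maturation.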